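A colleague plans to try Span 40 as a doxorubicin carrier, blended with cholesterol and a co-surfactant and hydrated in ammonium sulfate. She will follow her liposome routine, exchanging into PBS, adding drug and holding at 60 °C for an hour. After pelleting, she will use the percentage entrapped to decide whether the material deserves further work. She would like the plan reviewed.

Add an hour's loading at room temperature in 0.1 M Tris, pH 9.0, before judging this material. The liposome routine could make a useful carrier look poor.

In Span 60 niosomes containing cholesterol and Solutol HS-15, hot PBS gives only about a fifth entrapped, whereas unheated Tris gives over half. Both changes matter, since heating in Tris forfeits about half the entrapment, probably by letting the gradient leak away. Span 40 may behave differently, so she should split one batch across both buffers and both temperatures.

For each portion, she should dilute whole suspension and supernatant equally in 1:1 isopropanol and Tris, then read at 482 nm against matched standards. The entrapped fraction is one minus the ratio of supernatant to total concentration.

She also needs no-gradient vesicles and drug without vesicles. With Span 60, Tris roughly doubles the room-temperature figure, yet much of that uptake needs no gradient and might be bound or precipitated drug.

My recommendation is to run the four conditions with those controls, and to reject nothing on the hot PBS result alone.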